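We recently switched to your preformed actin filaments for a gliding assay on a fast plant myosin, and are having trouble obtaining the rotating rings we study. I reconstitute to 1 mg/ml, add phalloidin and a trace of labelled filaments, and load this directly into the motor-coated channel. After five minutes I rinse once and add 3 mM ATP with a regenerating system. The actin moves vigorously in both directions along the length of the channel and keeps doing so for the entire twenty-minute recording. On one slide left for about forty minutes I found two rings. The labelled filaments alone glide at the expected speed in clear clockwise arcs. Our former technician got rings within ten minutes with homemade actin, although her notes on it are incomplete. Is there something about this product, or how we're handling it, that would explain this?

Most likely the actin is too concentrated at 1 mg/ml (24 µM). Loading aligns filaments into streams, and crowding seems to hold them there, making rings late and scarce. Your clockwise arcs suggest the motors and labelled actin are fine.

Try 0.1 mg/ml, with 0.05 and 0.3 alongside, diluting after phalloidin stabilisation. Aim for roughly 15 filaments/µm² (labelled count divided by area and labelled fraction), though your optimum may differ. Load and rinse slowly without ATP, removing unbound actin, and keep myosin and final ATP unchanged. Expect rings in about ten minutes.

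Filament length may also differ from your homemade actin, and long filaments stay aligned more readily. If streams persist, pass half of each dilution through a 27 gauge needle five times, then compare rings at ten and twenty minutes. This separates the effects of concentration and length.

If neither helps, titrate the myosin and run freshly polymerised actin alongside. Any of your technician's old movies could show the filament length and coverage to aim for.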